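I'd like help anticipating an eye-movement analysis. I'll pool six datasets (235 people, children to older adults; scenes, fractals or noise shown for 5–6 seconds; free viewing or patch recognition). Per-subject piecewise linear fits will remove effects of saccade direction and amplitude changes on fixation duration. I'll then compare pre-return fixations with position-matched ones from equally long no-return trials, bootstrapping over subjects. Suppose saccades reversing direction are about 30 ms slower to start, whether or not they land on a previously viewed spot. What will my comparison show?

The obvious expectation is that the corrected comparison will show no difference. Return saccades often reverse the preceding saccade, so raw pre-return fixations should be longer than their controls. That excess would be up to about 30 ms, depending on how much more often returns involve a reversal. But the delay you describe belongs to direction, and your per-subject fits remove it. They can estimate it from the many saccades that turn back without landing on a previously viewed spot.

What could make that null misleading is pooling. If some tasks or age groups had a true return-specific delay and others did not, averaging could dilute it, and opposite effects could cancel. That requires a return-specific effect to exist somewhere, however. In your scenario, reversals cost the same wherever they land, so there is no such effect to hide. Differences in overall fixation duration between children and older adults, or between scenes and noise, won't create one either, provided you form the contrast within subjects. Each person contributes to both sides, and their own fit absorbs their particular reversal cost.

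The fit does have to follow the direction effect reasonably well, but a piecewise linear function suits a rise in duration towards 180°, and modest misfit should leave only a small fraction of the 30 ms. Matching position and trial length also keeps those sources of variation from favouring either group.

So the obvious reading holds. After correction, pre-return fixations and their matched controls should have essentially the same duration, with a difference near zero and a narrow bootstrap interval that will most likely include it. The slowing visible in the raw data will be accounted for by the change in saccade direction.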